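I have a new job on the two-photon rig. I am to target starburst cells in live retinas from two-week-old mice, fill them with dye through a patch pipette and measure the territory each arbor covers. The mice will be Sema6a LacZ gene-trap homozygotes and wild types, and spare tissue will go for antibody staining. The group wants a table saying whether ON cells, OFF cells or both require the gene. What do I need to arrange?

The allele is a trap, and half of my table could rest on a negative from it. This line gives ON defects and normal-looking OFF cells. With a germline deletion, OFF area falls by close to half at this age. Beautiful dye fills won't protect me from writing "not required" in the wrong box.

My best guess is that the trap keeps some function, though I can't exclude strain, age or sampling. Splicing around the cassette is just an untested idea.

So breeding comes first, because it is slow. I need a floxed male and a Sox2-Cre female, then five backcross generations to C57BL/6, then an intercross. Before booking the rig, I'll blot homozygous tissue beside a positive control, using a validated antibody or tag, to confirm that the protein is lost.

Meanwhile, I can sort out expression. OFF cells have Sema6A, and an antibody can fail to show it. Even a tagged cell can look blank through its center and positive toward its dendrites, so I'll image both levels. I'll also check several developmental stages with a tagged allele or single-cell RNA data. Each picks up OFF-cell expression, although I have no head-to-head test against the antibody in those cells to point to.

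The group will ask whether we can keep the trap. The discrepancy doesn't come from matched cohorts, so I'll fill cells from both homozygous mutants and wild types, with the same background, age and dye. If the deletion is worse, we switch. If they are equally abnormal, either will do. If neither is abnormal, I report no defect under our conditions.

Could RT-qPCR spare me all this? It could find surviving normal transcript, but an empty result would leave open an active fusion protein. I'll request the floxed and Sox2-Cre mice this week.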